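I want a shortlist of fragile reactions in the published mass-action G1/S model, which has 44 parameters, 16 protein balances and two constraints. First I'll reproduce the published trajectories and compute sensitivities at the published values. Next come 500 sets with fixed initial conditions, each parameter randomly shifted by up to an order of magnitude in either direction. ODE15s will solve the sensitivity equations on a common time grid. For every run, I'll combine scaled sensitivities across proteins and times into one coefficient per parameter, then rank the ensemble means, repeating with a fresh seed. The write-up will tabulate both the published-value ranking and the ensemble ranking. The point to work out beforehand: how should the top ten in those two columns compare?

The comparison depends on how much of the sensitivity comes from the network's wiring and how much from the particular published values. Your sampling width could matter, since tenfold shifts either way can change a ratio of competing rates a hundredfold and push some sets into different dynamics. To replace the top ten, though, those sets would have to promote the same otherwise minor parameters consistently. Independent shifts around the published values tend to promote different ones in different runs. Meanwhile, the synthesis and degradation steps that set the levels of central regulators keep influencing many proteins, and pooling across proteins and times rewards that broad influence. I would expect the width to move close neighbours much more than whole tiers.

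A few runs with sharp transitions or nearly zero concentrations could also dominate the means. Sharp transitions usually amplify many sensitivities together, however, especially those already controlling timing. Provided you avoid scaling by numerically zero concentrations, wholesale reordering is unlikely, and your fresh seed should expose a ranking driven by rare extremes.

Expect the two top tens to overlap substantially, with roughly seven or eight shared entries as a rough estimate. The strongest parameters should appear in both columns, with some reshuffling and a few exchanges around the cutoff, where coefficients are similar. The two seeds should agree more closely with each other than either does with the published-value ranking. Go ahead as planned, and use the shared entries as your shortlist of reactions that remain fragile across this range.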